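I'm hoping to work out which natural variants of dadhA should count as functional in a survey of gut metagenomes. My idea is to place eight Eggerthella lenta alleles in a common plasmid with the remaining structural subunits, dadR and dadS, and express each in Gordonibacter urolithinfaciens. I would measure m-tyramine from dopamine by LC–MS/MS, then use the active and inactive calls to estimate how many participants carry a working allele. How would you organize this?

Product formation in this host reports on the accessory genes as well as on the allele being tested. Without those genes, even a fully functional dopamine dehydroxylase is inactive. Your proposed backbone would make all eight alleles look dead, and that error would pass straight into your carrier estimate.

First, rebuild the backbone from an active donor so that it contains dadhA–I, dadR and dadS. Retain the hypothetical and helicase-domain genes, since they belong to dadhD–H and each of those five is required. Use the dopamine cluster's own genes, as the catechin accessory set will not support this enzyme.

Next, exchange only dadhA, so that every variant has the same support. Include the donor strain, the full construct with the donor's allele, and an empty vector in each batch.

Then score m-tyramine in replicate cultures at comparable densities. Do not score by protein abundance, because the enzyme can be present without working.

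Finally, classify each allele against those controls, and calculate carrier frequency using only the calls made in the complete backbone.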